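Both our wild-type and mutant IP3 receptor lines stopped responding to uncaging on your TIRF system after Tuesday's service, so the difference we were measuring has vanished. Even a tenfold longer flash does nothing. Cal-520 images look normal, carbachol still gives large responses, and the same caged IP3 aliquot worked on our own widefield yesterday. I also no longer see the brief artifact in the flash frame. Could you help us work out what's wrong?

Most likely the UV light is no longer reaching your sample. The missing flash artifact is the best clue, and your controls show that the cells, indicator and caged IP3 stock are fine. Your mutant comparison simply hasn't been tested since the service.

My first suspect is something left in the wrong position, such as a port selector, manual shutter or the dichroic that combines UV with the imaging laser. A UV-blocking filter may also have ended up in the shared path. Next is a disconnected trigger cable or reset software setting, then an unseated fiber or misaligned spot. Finally, the source itself may be off or held by an open interlock.

To separate these, put a thin film of fluorescein on a coverslip, focus on it, turn off the imaging laser and record continuously. Fire a long flash from your protocol, then from the source's own controller. If only manual firing lights it up, check the trigger cable and output assignment. If neither works but the source reports firing, check the selector, filters and fiber. If it doesn't report firing, check power and interlocks. A dim or displaced patch means it needs realigning. Use the camera rather than the eyepieces, and leave fiber and interlock work to us or the engineer.

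If that doesn't find it, we should measure UV power at the source and objective, and ask the engineer exactly what was moved. Meanwhile, your widefield can provide whole-cell comparisons, though it won't resolve puffs as well.

Once the light is back, run a short series of flash durations on wild-type cells, with a sister dish on your widefield as a loading control. Start below your original duration, since the delivered dose may have changed. Exclude the failed sessions and compare both lines on the same day, without pooling directly with earlier data. Save the power reading as a reference for the next service.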